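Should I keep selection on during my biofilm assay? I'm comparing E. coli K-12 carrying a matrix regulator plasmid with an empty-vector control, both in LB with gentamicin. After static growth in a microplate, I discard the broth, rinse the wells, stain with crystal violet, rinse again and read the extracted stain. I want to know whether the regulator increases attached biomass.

Keep the gentamicin, at the same concentration for both strains, and stain as planned. The antibiotic causes trouble in liquid Congo red assays, where it can precipitate that negatively charged dye and the loss from the supernatant gets counted as binding.

You are using crystal violet, which is positively charged like gentamicin, and you rinse away the broth before adding it. That precipitation therefore has no opportunity to occur. Subtract the reading from identically stained sterile wells, then compare the regulator strain with the empty vector as usual.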